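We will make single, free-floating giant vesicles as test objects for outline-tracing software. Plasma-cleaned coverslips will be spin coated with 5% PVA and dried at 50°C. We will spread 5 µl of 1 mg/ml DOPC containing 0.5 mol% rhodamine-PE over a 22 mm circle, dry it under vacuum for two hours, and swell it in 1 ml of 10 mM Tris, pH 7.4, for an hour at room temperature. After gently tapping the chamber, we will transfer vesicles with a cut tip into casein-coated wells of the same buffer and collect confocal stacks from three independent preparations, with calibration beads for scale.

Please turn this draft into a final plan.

DOPC should swell readily on PVA at room temperature, and two hours under vacuum is ample for so little solvent. The lipid amounts to only three or four bilayers over the circle, enough for roughly a million 20 µm vesicles at perfect conversion. Much of it will probably stay on the gel or form small vesicles, so the useful harvest will be far lower.

Some PVA may dissolve and travel with the membranes. That would matter for mechanical measurements, but it should hardly affect a fluorescent outline. The cut tip limits shear, and casein should stop vesicles from bursting and spreading on the glass.

The larger risk comes once they reach the well. With the same buffer inside and out, the vesicles have almost no excess weight and will remain scattered through the whole depth of liquid. If, for illustration, one percent of the lipid became free giant vesicles, there would be about ten per microlitre, or one in every fifty stacks measuring 200 by 200 by 50 µm. A successful preparation could therefore look empty. Those that were found could also drift between slices, producing skewed outlines that would be blamed on the software and that calibration beads would not correct. The yield is uncertain, but the lack of settling is predictable. A modest density difference would collect them just above the casein without attaching them, at the cost of slight flattening in the largest, floppiest ones.

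For the final plan, swell in 1 ml of the Tris buffer containing 100 mM sucrose. After tapping, transfer 100 µl into 400 µl of Tris containing glucose at matched osmolarity, and leave the wells covered for about an hour to settle before imaging. Keep the coating, lipid film, beads and three independent preparations as drafted.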